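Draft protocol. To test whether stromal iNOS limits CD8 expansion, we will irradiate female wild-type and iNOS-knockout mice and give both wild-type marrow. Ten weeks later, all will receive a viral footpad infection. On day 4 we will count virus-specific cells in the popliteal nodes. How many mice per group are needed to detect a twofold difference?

Comments. A power calculation assumes that these groups differ only in the function under test. Yet disabling one activity often disturbs another that contributes to the same readout. In some enzymes that load isoleucine onto transfer RNA, a mutation aimed at proofreading also slows loading, for unknown reasons.

Here the second contributor is recruitment, since inflamed nodes trap circulating lymphocytes. Limited evidence shows that irradiated iNOS-deficient hosts can fail to trap, although intact knockouts swell normally. Counts may then fall where you expected a rise, making a suppressor look like a helper. More mice would only tighten the interval around that misleading result, so settle the groups first.

1. Add unirradiated mice of both genotypes.
2. Give every group its own uninfected controls.
3. Pilot total node cellularity, dividing infected by uninfected geometric means. A ratio near one, when controls swell, indicates failed trapping.
4. If swelling is comparable, size the experiment from the variance of log specific counts. Otherwise, report the stromal contribution as unresolved.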